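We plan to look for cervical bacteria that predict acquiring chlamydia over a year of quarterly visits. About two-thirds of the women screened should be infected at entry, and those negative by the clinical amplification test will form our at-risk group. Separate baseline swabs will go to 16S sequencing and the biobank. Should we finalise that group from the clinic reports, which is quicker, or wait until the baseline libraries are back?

Your design takes a single negative result as proof of absence, in a population where presence is the rule. Under those conditions, the few cases that slip past a test land in a small pool of true negatives and become a noticeable part of it. They can slip past even a superb assay, probably because the organisms are scarce or lie away from the sampled spot.

If clinical sensitivity is 95% and specificity nearly perfect, about one in eleven of your at-risk women will already be infected. When they test positive at three months, you will count them as new cases. Any bacterial changes caused by their infection will then seem to have preceded it, and you could report a consequence as a risk factor.

So wait for the libraries, and search them with a database that recognises C. trachomatis. At this prevalence, chlamydial reads in test-negative women can mostly be missed infections, and the diagnostic's lower detection limit is no ground for discarding them. The evidence is limited, so confirm each by replicate specific qPCR on a fresh extraction of the banked cervical swab. Include blanks and women negative by both methods, since similar positivity there would undermine the confirmation. Reclassify confirmed women as infected at entry, and only then finalise the at-risk group.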